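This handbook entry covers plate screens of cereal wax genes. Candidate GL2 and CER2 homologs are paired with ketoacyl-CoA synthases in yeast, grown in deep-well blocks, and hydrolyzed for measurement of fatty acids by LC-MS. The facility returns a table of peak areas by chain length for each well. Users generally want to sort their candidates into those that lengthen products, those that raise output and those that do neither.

The customary screen induces GAL1 constructs for two days and discards candidates that give no new chain length. Its flaw is that the regime itself can set the ceiling, so a true extender may be filed under "raises output." Sensitive mass spectrometry cannot recover a product that the cells never made.

1. Build the panel with the GPD (TDH3) promoter on high-copy plasmids, for both the candidate and a close relative of CER6. Decide this before cloning, since an unsuitable regime affects every well.
2. Transform a wild-type diploid that retains its native elongase. Haploid deletion hosts can give negatives even when protein or transcript is present.
3. Place empty-vector, synthase-only and candidate-only wells in each block, with replicates. These define the lengths attainable without the pair.
4. Grow aerated blocks in selective glucose at 30°C for 72 hours. Together with the promoter, this is the choice that matters most, and it can make the difference between ending at 28:0 and reaching 30:0. Keep the combination intact because the contribution of each part is unknown.
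5. Include 30:0 and longer acids in the acquisition method, and verify trace detection with standards. Otherwise an empty cell in the table means little.
6. Rank summed amount and longest chain independently. Call a hit for extension only when its longer product is absent from all controls.
7. Retest hits and output-only candidates in a second diploid, because the host can also affect the call. Label negatives as provisional, with promoter, medium, time and strain.
8. If the cause of a discrepancy matters, compare GAL1 on galactose, GPD on galactose and GPD on glucose, each at 48 and 72 hours. This is also a useful pilot for other cereals, since support for GPD comes from maize and galactose works for some Arabidopsis pairs.
9. Follow up in plant mutants or by complementation. A hybrid yeast system establishes neither direct binding nor the mechanism in plants.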